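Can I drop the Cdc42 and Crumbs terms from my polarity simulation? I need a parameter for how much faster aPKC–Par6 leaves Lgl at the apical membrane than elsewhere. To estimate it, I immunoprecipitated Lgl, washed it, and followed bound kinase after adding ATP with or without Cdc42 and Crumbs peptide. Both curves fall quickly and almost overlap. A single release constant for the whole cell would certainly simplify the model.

Keep those terms for now. In cells, the stalled kinase probably holds ADP from its first phosphorylation of Lgl, and the regulators seem to hasten its exit. Isolated complexes act largely empty, so ATP bypasses that delay. Your parameter would badly understate the regulation.

Remeasure after loading the beads with 10 µM ADP in buffer containing 10 mM MgCl2. Ten to fifteen minutes, with the ADP left in, is a starting guess. If ATP alone still causes a sudden drop, load longer or raise the ADP.

Working at 16 °C, add the regulators immediately before 100 µM ATP and follow release for 15 minutes. Include ATP alone, regulators without ATP, and each regulator singly with ATP, which tells you whether the model needs cooperation. Fit the time-zero-normalized kinase-to-Lgl ratio to F(t) = P + (1 − P)exp(−kt), where P is the plateau. Compare initial rates, k(1 − P), using early slopes for slow curves.

Treat the resulting ratio as an in vitro estimate. The ADP mechanism is inferred from limited kinetic data, so repeat across preparations.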